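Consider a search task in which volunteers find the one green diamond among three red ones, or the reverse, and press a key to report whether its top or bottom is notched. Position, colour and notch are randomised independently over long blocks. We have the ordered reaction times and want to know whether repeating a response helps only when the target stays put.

Looking one trial back can mislead, because a benefit confined to one position may appear elsewhere from older responses. Regress reaction time on response repetition, position repetition and their interaction at lags 1–8 together, controlling for colour repetition. Claim specificity only if different-position confidence intervals exclude a meaningful benefit both at lag one and across prespecified older lags.

Next, replace the response terms with H = Σ R_k λ^(k−1) g(d_k), where R_k is ±0.5 for repeat or switch at lag k, λ is fitted retention and d_k is target separation. Compare AIC for complete (g = 1), same-position-only and graded (g = exp(−d/σ)) transfer. Evidence for delayed transfer is thin, so estimate it yourself.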